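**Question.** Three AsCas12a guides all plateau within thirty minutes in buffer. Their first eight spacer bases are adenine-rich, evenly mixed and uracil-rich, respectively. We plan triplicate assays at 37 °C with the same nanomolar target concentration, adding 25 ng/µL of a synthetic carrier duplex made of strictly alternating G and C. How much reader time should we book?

**Model answer.** Extra material is being added to a fixed amount of reagent, which matters if it claims a share. Dense fungus, for example, responds poorly to a bacterial pigment inducer, possibly because too many cells divide the dose.

Random DNA delays Cas12a unequally, even at equal decoy counts. Purine-rich, low-GC seeds tend to be least affected and uracil-rich seeds most, which would argue for a longer run.

That delay, however, requires sites with both a PAM and a matching seed. This carrier has no T-rich PAM and cannot match any of these seeds. Use the buffer timings, and book one thirty-minute run plus normal setup time, with the usual no-target controls.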